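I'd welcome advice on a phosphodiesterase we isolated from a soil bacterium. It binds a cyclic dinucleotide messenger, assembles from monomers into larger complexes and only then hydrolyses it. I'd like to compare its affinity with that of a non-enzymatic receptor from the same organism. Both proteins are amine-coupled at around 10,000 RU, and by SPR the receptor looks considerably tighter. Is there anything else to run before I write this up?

Yes, remeasure the enzyme on sparser surfaces, because the ranking could reverse. Crowding permits assembly and hydrolysis, and product departure gets fitted as unbinding. That can raise KD more than tenfold, whereas your receptor escapes this bias.

Keep halving the coupling concentration until the enzyme's KD stops falling, and compare that plateau with the receptor. On every surface, also run an analogue that HPLC confirms is not hydrolysed. It should give the plateau value throughout. Without a plateau, your KD is an upper bound. Evidence is limited to one nuclease, so the analogue check matters.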